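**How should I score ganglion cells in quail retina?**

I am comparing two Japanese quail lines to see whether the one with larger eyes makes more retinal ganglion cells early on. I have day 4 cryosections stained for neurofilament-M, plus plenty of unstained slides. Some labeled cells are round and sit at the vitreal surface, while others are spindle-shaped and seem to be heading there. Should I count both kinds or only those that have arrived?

**Best answer:** Stain your spare slides and count Islet1-positive, Prox1-negative nuclei across stage-matched central retina. In chick, precursors of every retinal neuron class transiently express neurofilament-M and RA4 antigen. Amacrine and horizontal precursors also migrate vitreally, so either proposed count would probably be inflated.

At stages equivalent to chick day 6, also exclude choline acetyltransferase-positive cells or cross-check with Brn3a, because cholinergic amacrine cells pass the same filter. After that, Islet1 loses specificity. This rests on mostly qualitative chick evidence, so validate it in quail by co-staining for Brn3a.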